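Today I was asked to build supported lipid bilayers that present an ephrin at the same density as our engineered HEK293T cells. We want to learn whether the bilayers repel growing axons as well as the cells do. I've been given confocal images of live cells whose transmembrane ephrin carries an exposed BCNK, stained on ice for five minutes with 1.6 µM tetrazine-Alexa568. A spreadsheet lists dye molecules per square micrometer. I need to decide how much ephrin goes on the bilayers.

Everything depends on how many ephrins each dye represents. If I copy the spreadsheet value, my bilayers could be about five times too sparse, and I might blame a weak axon response on some missing cellular factor.

A solution rate constant would suggest that half or more of the sites had reacted. On living cells, though, the quick phase lasts only 1-2 minutes, and what follows is so slow that roughly 80% can remain unlabeled despite crisp images. I can't count on forcing completion either. Warmth and time buy little, yield rises less than proportionally with dye, and we're already near the concentration at which cells may suffer. I need a measured fraction.

1. I'll put eGFP on the ephrin's cytoplasmic tail and stain pre-chilled cells exactly as before.
2. I'll unquench some dye with a 500-fold excess of BCNK for 30 minutes. Then I'll run fluorescence correlation spectroscopy on it and on soluble eGFP, at my imaging settings, to obtain B = count rate / particle number for each.
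3. I'll take equatorial images of 15-40 cells, counting photons below detector saturation, and use the same membrane mask for both colors.
4. I'll convert each signal with N = mean counts / (pixel dwell time × B), then divide the eGFP value by 0.8 because some molecules are dark.
5. I'll calculate efficiency as N(dye) / N(eGFP) and density as N(eGFP) / (πw₀z₀), using the lateral and axial focal radii.
6. I'll verify that efficiency doesn't track expression and that staining is negligible without BCNK.
7. I'll divide the spreadsheet densities by that efficiency to set the bilayer target.

For ordering protein, I'll budget on five times the dye density. That factor has thin support, and other groups' findings are mixed, so I'll check it on our ephrin before making any bilayers. A different site, dye or receptor-bound state will need its own measurement.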